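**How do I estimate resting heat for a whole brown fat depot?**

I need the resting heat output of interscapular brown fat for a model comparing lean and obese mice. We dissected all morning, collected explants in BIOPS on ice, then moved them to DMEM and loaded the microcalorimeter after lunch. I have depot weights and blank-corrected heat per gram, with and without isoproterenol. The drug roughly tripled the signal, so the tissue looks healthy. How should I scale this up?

**Best answer**

Most people would multiply basal heat per gram by depot mass. With your samples, that could give about half the value that fresh tissue would. Brown fat that waits for hours on ice loses basal output, even in BIOPS, and 45 minutes of rewarming in DMEM does not restore it. Stimulated output survives, so a twofold response can look threefold simply because the denominator has fallen.

Doubling your numbers is no remedy, since the loss may vary with waiting time or obesity. Repeat the measurement with tissue kept warm and fed.

1. Warm high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin to 37 °C.
2. Alternate lean and obese mice. Weigh each depot, cut pieces of about 4–22 mg and immerse them at once. Keep them at 37 °C for six hours at most.
3. Harvest comparable tissue just before loading as a fresh reference.
4. Weigh each piece and load it into assay DMEM. For a 200 µL fill, add 200 µL minus 1 µL per mg of tissue. Include medium-only blanks.
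5. Add isoproterenol to any stimulated vials, seal immediately and allow about 45 minutes for equilibration.
6. Subtract the blanks and calculate heat per gram over one shared window, ending before the cumulative curves flatten.
7. Calculate the ratio of held to fresh basal heat, with its confidence interval, in each group. Expect a value near one, although the evidence for warm holding is limited and modest losses remain possible.

If that interval excludes losses large enough to matter to your model, scale up:

Depot power in watts = (basal heat in J/g ÷ window length in seconds) × depot mass in grams.

Label the result as an ex vivo estimate, because explants lack the nerve input and blood supply they had in the mouse.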